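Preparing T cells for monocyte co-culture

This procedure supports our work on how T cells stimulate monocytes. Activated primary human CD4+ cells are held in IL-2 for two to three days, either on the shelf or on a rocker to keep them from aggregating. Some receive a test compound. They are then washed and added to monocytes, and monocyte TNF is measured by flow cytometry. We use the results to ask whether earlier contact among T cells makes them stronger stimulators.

Characterize the T cells before interpreting any TNF result. Rocking can leave them with less surface CD25 and ICAM-1, and neither prior activation nor IL-2 guarantees protection. The monocytes may therefore receive T cells that differ in activation as well as contact history.

1. Prepare a single activated pool per donor and dispense equal volumes and densities into the same plate type. Add a shelf control in any wider format used for rocking, because spreading cells out also reduces contact.

2. Run each compound and its vehicle in both locations. Rocked cells remain able to upregulate the markers, but may only climb back to the shelf baseline and appear unresponsive.

3. Stain for CD25 and ICAM-1 at dispensing, at about 48 hours and whenever a co-culture starts. Save the median intensity of all live single cells along with percent positive, because a positive gate can miss dimming.

4. Enter d = log2(rocked intensity / shelf intensity) for each donor's vehicle wells, marker by marker. This is the essential baseline check, and values below zero are expected. Base donor numbers on a pilot's mean and standard deviation, since no standard effect size exists. Mark predicted plots as schematic.

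5. Work out log2(compound / vehicle) for each location and compare within donors. This keeps the baseline shift out of the compound's effect.

6. Inspect aggregates and run a viability stain, because rocking must disperse cells without killing them.

7. If the markers fell, record TNF differences as reflecting agitation, contact and activation together. Test contact by another route, such as LFA-1 blockade on the shelf. Control for antibody carryover, because LFA-1 also helps T cells bind monocytes.

The expected drop rests on sparse evidence, and experience elsewhere is mixed. It may shrink with matched plates or orbital shaking, so repeat the baseline check whenever equipment changes.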